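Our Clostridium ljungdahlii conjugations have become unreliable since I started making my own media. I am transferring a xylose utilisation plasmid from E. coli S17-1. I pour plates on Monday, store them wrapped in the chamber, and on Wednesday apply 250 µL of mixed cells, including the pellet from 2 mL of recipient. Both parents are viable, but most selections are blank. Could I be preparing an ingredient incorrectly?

Colony yield in these matings depends strongly on how much water is on the plate. Dry agar probably draws liquid away and packs the partners together, so correctly made medium can support growth yet be too wet for good transfer. Address that before replacing ingredients.

Keep your rich, antibiotic-free 1.5% agar for two weeks before use, or give it one to two days inverted and unsealed at 37 °C. A quick airing is unlikely to suffice. Let it become anaerobic afterwards.

Transfer is rare, so raise the recipient twentyfold, to 40 mL at OD600 0.2–0.3. Wash 40 mL of S17-1, harvested at 0.2–0.5, in anaerobic medium, and bring both pellets together in roughly 100 µL. Spread the paste and let it dry fully, unwrapped, during 12–20 anaerobic hours at 37 °C. Collect it in 2–3 mL, embed it in selective 1.5% low-melting agarose, and allow three to seven days.

Drying has not been widely tested, so measure your own gain by putting equal portions on your Wednesday plates and on dried ones, in triplicate.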